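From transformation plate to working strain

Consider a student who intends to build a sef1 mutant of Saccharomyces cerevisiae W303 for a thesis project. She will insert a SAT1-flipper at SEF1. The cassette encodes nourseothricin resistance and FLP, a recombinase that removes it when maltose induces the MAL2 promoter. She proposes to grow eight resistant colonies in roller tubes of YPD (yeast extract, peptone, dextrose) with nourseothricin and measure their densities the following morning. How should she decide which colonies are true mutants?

A morning density reading arises from both the genotype of the cells and the conditions in which they grew. Here the conditions mislead. W303 carrying the MAL2-driven flipper at SEF1 forms colonies on nourseothricin agar but multiplies poorly in nourseothricin broth, so a true mutant can resemble a false positive.

The student should select and propagate her colonies on YPD agar containing 10 or 75 µg/mL nourseothricin, choosing a level that blocks the parent, and establish their identity by PCR. If she wants liquid cultures, she should first start a verified clone and the parent at equal density in broth with 0, 10 and 75 µg/mL drug, alongside matching plates. Tubes are read the next day and plates after two to three days. A selective broth is usable only if the clone thrives and the parent does not.

"What's going wrong in the tube, and would knowing change my plan?" she might ask. The cause is unresolved. A leaky promoter might trigger cassette loss, or one SAT1 copy might protect too weakly in liquid. Agar works in either case, so she should keep every PCR-confirmed clone on selective plates.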